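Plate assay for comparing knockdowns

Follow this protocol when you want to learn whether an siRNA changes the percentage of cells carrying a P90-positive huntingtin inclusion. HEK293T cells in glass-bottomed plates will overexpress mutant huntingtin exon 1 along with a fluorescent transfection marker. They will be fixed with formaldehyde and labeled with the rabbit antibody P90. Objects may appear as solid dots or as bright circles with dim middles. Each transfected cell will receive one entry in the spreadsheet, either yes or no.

Run this assay with P90 as the only primary antibody. In fixed HEK293T cells overexpressing mutant exon 1, P90 outlines inclusions that another antibody, PHP9, fills. That calls for a co-stain whenever a conclusion concerns what lies inside a ring. Here each cell gets a yes or a no, and a ring earns the same yes as a dot.

1. Put control siRNA wells and untransfected wells on every plate. The first provide the baseline, and the second show nonspecific staining.
2. Fix all wells at the same time after transfection, using 3.7% formaldehyde for 10 minutes. Inclusions accumulate over time, so unequal timing would distort the comparison.
3. Block for 1 hour in 1% bovine serum albumin, 5% donkey serum and 0.1% Triton X-100. This reduces background and permeabilizes the cells.
4. Add P90 at 0.5 μg/ml and leave it overnight at 4 °C. Wash, then add anti-rabbit secondary at 1:400 for 2 hours at room temperature. Include a DNA dye to help separate neighboring cells.
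5. Image preselected positions with fixed settings, covering the depth of the cells. This avoids favoring striking fields or missing inclusions above the focal plane.
6. Hide the treatment names and identify transfected cells by their marker. Choosing cells independently of P90 keeps the denominator fair.
7. Enter yes for any such cell with at least one distinct P90-positive inclusion, whether circular in outline or solid. Count the cell once, however many it holds, because the unit of measurement is the cell.
8. Divide the yes entries by the number of transfected cells scored and multiply by 100. Compare treatments across independent transfections, since cells sharing a well are not independent replicates.

Report the result as the percentage of transfected cells with a P90-positive inclusion, and rank the knockdowns on that figure.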